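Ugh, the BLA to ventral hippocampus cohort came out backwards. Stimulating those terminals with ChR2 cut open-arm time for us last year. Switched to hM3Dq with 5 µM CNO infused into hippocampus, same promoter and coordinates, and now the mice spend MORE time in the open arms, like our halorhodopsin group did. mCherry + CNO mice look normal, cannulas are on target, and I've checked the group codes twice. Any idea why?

My best bet is that hM3Dq is reducing transmission at those terminals. ChR2 forces spikes, whereas hM3Dq engages Gq signaling, which excites cell bodies but need not fire axons and can depress release. That would explain the resemblance to halorhodopsin, but it does not happen in every pathway, so confirm it in yours. In order, I would consider these causes:

- Release is suppressed, perhaps through calcium channel inhibition or endocannabinoids. The fix is to activate the cell bodies instead.
- Release increases, but sustained, unpatterned glutamate favors interneurons or disrupts normal signaling. A lower dose might help, though pulsed ChR2 is the safer fix.
- The new virus labeled a different population, since posterior basal amygdala input to ventral CA1 can be anxiolytic. Compare spread with last year's sections and reduce the volume if it differs.

If the mice are still available, give 1 mg/kg CNO intraperitoneally 30 minutes before an open field or light-dark test, since repeat plus maze exposure changes behavior. Include the mCherry controls. Increased anxiety would point to terminal delivery as the problem, although other BLA outputs will also be recruited.

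The direct test is to coexpress ChR2 and wash CNO onto hippocampal slices, alongside ChR2-only controls. Smaller light-evoked EPSCs with a higher paired-pulse ratio indicate suppressed release, while preserved EPSCs with more inhibition favor the circuit explanation.

For the next cohort, I would use retrograde Cre in hippocampus and Cre-dependent hM3Dq in BLA with systemic CNO, checking for collaterals. Systemic CNO also reaches the terminals, so infuse it into BLA instead if the slices show suppression.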